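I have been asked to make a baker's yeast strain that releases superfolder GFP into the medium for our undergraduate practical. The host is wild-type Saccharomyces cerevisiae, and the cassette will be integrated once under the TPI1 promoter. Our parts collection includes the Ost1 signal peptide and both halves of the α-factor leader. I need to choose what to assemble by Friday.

My first instinct is to pair Ost1 with the pro region, getting efficient ER entry and quick exit. But what would the pro region contribute? For this GFP, it mainly rescues posttranslational entry, and Ost1 works cotranslationally. Quicker exit adds no yield, while the hybrid loses more product to the vacuole through Vps10. It would be a good choice in Pichia, but here I expect it to secrete less.

I will therefore join Ost1 straight to mature GFP, keeping the signal peptidase site and leaving out the pro region, Kex2 site and spacer.

Results vary between labs, so I will build the hybrid as a check, blot cells and medium from both, and inspect band sizes. I will also look for GFP inside vacuoles stained with FM 4-64. A glowing ER alone will not change my choice.

If the class wants a red protein next year, the ranking could differ. That would call for testing Ost1 alone, the hybrid and the complete α-factor leader for yield and cleavage.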